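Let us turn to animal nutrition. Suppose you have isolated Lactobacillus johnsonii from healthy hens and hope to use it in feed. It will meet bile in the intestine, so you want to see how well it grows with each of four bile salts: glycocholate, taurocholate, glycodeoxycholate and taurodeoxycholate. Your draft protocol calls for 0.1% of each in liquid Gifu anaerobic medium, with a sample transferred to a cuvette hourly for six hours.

One number in that protocol should change. Use glycodeoxycholate at 0.05%, because at 0.1% it can turn this medium solid as incubation proceeds. You could start the morning with broth and later have nothing you can pipette, and no blank corrects for that. Halving the dose makes a six-hour run practical. You might expect taurodeoxycholate to need the same treatment, given their shared core, but it remains usable at 0.1%, as do both cholates. This advice rests on little evidence, so first confirm that your own tubes, with and without cells, flow at every hour.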